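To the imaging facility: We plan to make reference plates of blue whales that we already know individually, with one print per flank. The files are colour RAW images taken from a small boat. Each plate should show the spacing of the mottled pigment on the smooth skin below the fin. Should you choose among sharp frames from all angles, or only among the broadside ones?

Thanks for asking. A pass-or-fail requirement needs thought, because it can shut out a whole class of good evidence. Biochemists who insist that two proteins each pull the other out of an extract lose true partners that work in only one direction.

For that to happen here, the rejected views would have to show your marks better than the accepted ones. With healed cookiecutter bites they can, probably because shading brings out the hollows. Your marks are pigment on smooth skin, so there is no relief to reveal, and an angled view would compress the spacing you want. We'll choose the sharpest broadside frame of each flank.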